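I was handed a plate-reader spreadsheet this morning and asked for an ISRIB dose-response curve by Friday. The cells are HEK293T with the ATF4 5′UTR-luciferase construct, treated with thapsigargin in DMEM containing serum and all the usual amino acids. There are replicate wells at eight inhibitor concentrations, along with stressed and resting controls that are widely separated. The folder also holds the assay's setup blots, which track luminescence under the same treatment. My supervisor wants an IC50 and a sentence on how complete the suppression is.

Is there any reason the bottom of this curve would mislead me? There would be if the cells had been starved of cysteine and methionine. That stress gives a modest luciferase rise, which ISRIB can wipe out while ATF4 protein falls only partway. But these cells had their amino acids, and thapsigargin causes ER stress, for which that mismatch has not been reported. The setup blots cover this treatment too. I can analyze the plate normally.

I will average the resting controls to get U and the thapsigargin controls to get S. For each inhibitor well with signal I, I will calculate 100 × (S − I)/(S − U). The wide gap between the controls means that well-to-well noise will not dominate this percentage.

Next I will plot inhibition against log concentration, fit a four-parameter logistic curve, and report the IC50 and plateau with confidence intervals. If the plateau is around 100%, my sentence will say that ISRIB essentially abolishes the ATF4 reporter response to thapsigargin. The files I have are enough to finish the job.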